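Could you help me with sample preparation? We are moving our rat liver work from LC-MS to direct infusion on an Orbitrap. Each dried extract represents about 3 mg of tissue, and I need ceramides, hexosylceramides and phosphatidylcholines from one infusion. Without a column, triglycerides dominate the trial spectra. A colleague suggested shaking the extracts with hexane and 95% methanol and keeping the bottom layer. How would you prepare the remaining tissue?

Use 98% methanol instead. Ceramides are weakly polar, and water pushes them into hexane before the sample reaches any instrument. Compared with anhydrous methanol, expect to lose about a quarter of their signal at 2% water and over half at 5%, even while phosphatidylcholines and hexosylceramides look fine. Short chains are not reliably spared. About 2% water already removes most triglycerides and cholesteryl esters.

1. Add class-matched standards, including a deuterated ceramide, before extraction. They correct for losses but cannot restore sensitivity.
2. To each dried extract, add 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water by volume.
3. Vortex three times for 30 seconds, then centrifuge for five minutes.
4. Set the hexane aside and dry the lower layer under nitrogen at 30°C.
5. Reconstitute in infusion solvent, diluting less than the crude extract required.

These loss estimates rest on limited evidence from another tissue. First partition pooled liver extract in triplicate at 0%, 2% and 5% water, analyze both layers, and choose the least water that clears enough fat.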